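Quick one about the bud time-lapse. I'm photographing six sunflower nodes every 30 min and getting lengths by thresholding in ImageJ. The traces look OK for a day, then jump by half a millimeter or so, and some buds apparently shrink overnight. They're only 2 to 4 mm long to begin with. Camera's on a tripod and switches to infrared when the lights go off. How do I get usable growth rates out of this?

The day/night switch is the likeliest cause. Infrared changes the contrast, shadows and often the focus, so the same threshold finds a different bud edge. Mark the switching times on your traces and flick between the frames around each jump. If the outline changes at the switch, it's the imaging. If the background shifts too, the camera moved. Gradual shrinkage suggests the bud is tilting as the stem moves, since water loss is unlikely to take that much off, especially at night.

For the images you have, split day and night frames, crop around each node and align the stacks with a rigid registration plugin such as StackReg. Measure base to tip on daytime frames taken at the same time each day. With six buds, clicking two or three frames a day by hand is quick and gives you a check on the thresholding. Fit length, or log length if growth is exponential, against time over two or three days. Don't smooth across the jumps, because that turns them into apparent growth.

For the next run, keep the imaging identical around the clock. Lock the camera in infrared mode, leave an 850 or 940 nm lamp on for every shot and add an infrared-pass filter to cut out the visible light. Fix focus, exposure and gain. Support each stem just below the node, put a background that looks dark in infrared behind it and include a scale in the plane of the bud. Aim for at least 100 pixels along each bud, even if that means fewer nodes per frame.

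Include a bud-sized piece of toothpick and run one full day and night first. Its apparent change in length gives you your measurement error.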